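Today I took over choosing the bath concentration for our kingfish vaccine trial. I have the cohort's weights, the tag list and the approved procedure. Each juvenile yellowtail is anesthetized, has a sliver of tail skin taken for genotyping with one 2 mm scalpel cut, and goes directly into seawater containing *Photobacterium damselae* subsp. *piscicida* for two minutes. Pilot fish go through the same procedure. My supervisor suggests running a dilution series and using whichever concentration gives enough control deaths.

Is there any reason a dilution series wouldn't work? It would worry me if these fish went into so short a bath with their skin unbroken, because mortality then tends to stay low and wander regardless of concentration. But the genotyping sample leaves each one with a fresh, uniform tail wound moments before exposure. The bacteria already have their entry site, so I have nothing to add and can follow my supervisor's suggestion.

Three weeks before the trial, I'll put about 20 unvaccinated cohort mates through the full procedure at each tenfold step from 10⁴ to 10⁷ CFU/mL. Each step gets two tanks at around 22°C, and I'll plate every bath to confirm its strength. Fish that become moribund will be euthanized, with kidney culture and PCR to establish the cause.

Provided both replicates show mortality increasing with concentration, I'll choose the level that gives 60–80%. My provisional guess is 10⁶–10⁷ CFU/mL. On the day, vaccinated fish and controls will be sampled and bathed with the same timing as in the pilot.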